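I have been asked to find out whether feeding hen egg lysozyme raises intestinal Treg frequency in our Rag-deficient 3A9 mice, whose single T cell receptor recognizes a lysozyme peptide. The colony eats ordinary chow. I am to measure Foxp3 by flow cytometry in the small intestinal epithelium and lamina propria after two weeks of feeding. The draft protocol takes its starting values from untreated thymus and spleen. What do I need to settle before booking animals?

I need to know what these two gut compartments contain when no lysozyme is given. Thymus and spleen cannot tell me that.

I am thinking of Rag2-deficient DO11.10 mice, which recognize ovalbumin. Left untreated on chow, they have no Tregs in the thymus and only a few in the spleen, but the Foxp3+ proportion of their gut CD4+ cells can be greater than in wild-type mice. That applies to both compartments I am sampling. It isn't established that other receptors follow suit, and even the DO11.10 results vary from lab to lab. I will therefore measure our own background, or I risk calling resident cells a response to lysozyme.

First, I will take untreated mice on our normal chow and prepare spleen, epithelium and lamina propria from each. Mesenteric nodes would be easier, but they are a poor proxy for the gut wall.

Second, I will gate live CD4+ cells expressing the transgenic receptor and compare Foxp3+ percentages across the three preparations. If either gut compartment clearly exceeds the spleen, we have a background that the draft would overlook. I will record cell numbers as well, because a striking percentage might represent very few cells.

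Third, I will split littermates between lysozyme and vehicle, keep their base diet identical, and harvest them together. I want that vehicle group whatever the pilot shows.

Fourth, I will calculate fed minus vehicle separately for epithelium and lamina propria. Those differences answer the question I was given.

If I am later asked whether naive cells actually converted, one workable approach would be to sort naive Foxp3-negative cells, transfer them into compatible, congenically marked wild-type hosts, and feed afterward.

Today I will book the pilot animals and rewrite the protocol around vehicle-fed intestine.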